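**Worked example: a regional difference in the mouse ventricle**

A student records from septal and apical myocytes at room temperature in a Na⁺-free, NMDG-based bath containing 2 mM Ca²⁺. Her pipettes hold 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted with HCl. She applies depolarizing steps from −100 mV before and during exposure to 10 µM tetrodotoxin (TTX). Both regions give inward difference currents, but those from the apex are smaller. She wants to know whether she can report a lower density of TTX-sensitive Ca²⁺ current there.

A drug subtraction reports everything that flows through the blocked channels. This causes trouble in a Na⁺-free bath when the pipette contains Cs⁺ or K⁺, because these ions leave through Na⁺ channels and cancel some or all of the Ca²⁺ signal. Here the main internal cation is N-methyl-D-glucamine (NMDG⁺), which is impermeant. Once the cell is dialyzed, the difference current can be read as Ca²⁺ entry, and the ordinary analysis applies.

1. Select recordings in which the seal, series resistance and holding current stayed stable through the TTX application. Apply the same criteria to both regions.
2. At each test potential, subtract the trace in TTX from the control trace. Use steps between −90 and −25 mV, where overlap with L-type current is limited.
3. Look over each cell's difference traces for baseline drift, and measure the inward peak.
4. Divide the peak by that cell's capacitance to obtain pA/pF. This step is central to the student's question, because smaller cells can give smaller currents at the same density.
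5. Plot the full current–voltage relation for each region. Compare amplitude and voltage dependence, allowing for the fact that cells from one heart are not independent.
6. Confirm the identity of the current in the customary way. It should vanish when the cell is held at −50 mV and persist in 100 µM Ni²⁺ and in 1 µM verapamil.

If the apical curve remains reliably smaller after normalization, she can report a lower density of TTX-sensitive Ca²⁺ current at the apex under these recording conditions. Her solutions need no change. The result would not by itself show that the regions contain different kinds of channel, since fewer channels of the same kind would also pass less current.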